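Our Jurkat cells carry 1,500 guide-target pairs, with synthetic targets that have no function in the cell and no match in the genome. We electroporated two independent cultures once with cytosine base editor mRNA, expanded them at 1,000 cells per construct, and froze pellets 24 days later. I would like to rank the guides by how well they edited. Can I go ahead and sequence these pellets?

You can. A harvest this late would worry me in a line that kept producing the editor, where any ongoing growth cost could favor poorly editing cells and pull the measurements down. A single dose of mRNA, along with the protein made from it, is gone within days. Your cells had no editor to burden them during the following weeks, and edits in functionless targets should not alter growth. Sequence the day 24 pellets, apply your usual depth and guide-target pairing checks, compare the two cultures, and rank guides by their fraction of edited reads.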